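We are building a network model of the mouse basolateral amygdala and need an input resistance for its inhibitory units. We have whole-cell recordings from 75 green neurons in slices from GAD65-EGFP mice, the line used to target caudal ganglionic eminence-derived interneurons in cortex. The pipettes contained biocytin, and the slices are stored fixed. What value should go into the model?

The usual approach averages all green cells, but in this nucleus roughly a third of the cells this line labels appear to be principal neurons.

Each recording samples a principal neuron with probability p and an interneuron otherwise. If their mean resistances are R_P and R_I, then

R_green = (1 − p)R_I + pR_P.

The error is therefore p(R_P − R_I). Your parameter moves about a third of the way toward the principal neuron value, however many cells you record.

Removing that term requires identifying each fill. Densely spiny, pyramidal-like dendrites with CaMKII staining indicate a principal neuron. Sparse spines and VGAT-positive boutons indicate an interneuron. Size and firing cannot decide, because CCK basket cells are also large and fairly broad-spiking.

Give the model the mean of confirmed interneurons, report the other groups separately, and rerun it with unresolved cells included.

The one-third figure rests on limited staining, so measure p in several mice as CaMKII-positive green cells divided by green cells examined. If your fills give a far lower share, review classification and sampling.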